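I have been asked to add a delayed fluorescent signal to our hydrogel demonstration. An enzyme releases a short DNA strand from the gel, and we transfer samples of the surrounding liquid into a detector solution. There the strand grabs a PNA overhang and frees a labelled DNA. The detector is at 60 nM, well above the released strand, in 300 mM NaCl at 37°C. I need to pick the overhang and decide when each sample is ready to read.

The standard move is to borrow the DNA rule of six toehold bases and 10⁶ M⁻¹s⁻¹, then read after a minute. That would make me underestimate release, because the detector would still be reacting. PNA binds tightly, but the incoming strand also has to break strong PNA–DNA pairs, which probably explains why displacement is at least tenfold slower.

There is no plateau at six bases here, so I will use ten. Each base I drop could cost up to twofold. If the PNA gets too long, I can trim the paired region, provided it stays stable.

Even with ten bases, 10⁵ M⁻¹s⁻¹ is optimistic. Using t90 ≈ 2.3/(kR), with R as my 60 nM detector, I get about six minutes to 90% signal. At a more cautious 3 × 10⁴ M⁻¹s⁻¹, I get about 21 minutes.

Those rates rest on one sequence family, and my labels could shift them. I will follow pure strand every 20 seconds for an hour or more, confirm the endpoint with an annealed control, and set the sample wait from that curve.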